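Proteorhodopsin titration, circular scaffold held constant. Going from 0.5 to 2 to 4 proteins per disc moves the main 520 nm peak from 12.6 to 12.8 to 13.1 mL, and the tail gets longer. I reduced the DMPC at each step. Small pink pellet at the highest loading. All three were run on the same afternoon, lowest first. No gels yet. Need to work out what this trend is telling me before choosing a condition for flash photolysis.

My best bet is that the discs are gaining protein and losing lipid. A circular belt caps the perimeter, and proteorhodopsin replaces DMPC while adding little bulk outside the membrane, so fuller discs can be more compact and elute later. That's provisional, since neither elution nor input ratios tell me occupancy. I may also have cut the DMPC too far, and the tail and pellet suggest underfilled particles and some aggregation.

Checks, quickest first:

1. Reinject the 0.5 sample, since loading is confounded with run order. A return to 12.6 mL means the trend is real. If it runs late, clean the column and repeat with spun samples.
2. Run peaks, tails and pellet on a gel with standards, and compare A520/A280. Copies per disc are twice the molar ratio of proteorhodopsin to scaffold. A rise supports lipid displacement, while a plateau means the extra protein isn't incorporating. A coloured tail without scaffold suggests residual detergent, calling for more Bio-Beads.
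3. Repeat the 2 per disc assembly with the current, original and midway DMPC amounts, alongside empty discs. An earlier, sharper peak with more lipid at the same occupancy supports underfilling. If nothing changes, try 300 to 500 mM NaCl in the running buffer to test for column interaction.

For flash photolysis, I'll use the centre of the 0.5 peak, dropping to 0.1 to 0.2 if I need monomers, since proteorhodopsin oligomerizes readily. I'll hold the pH around 9 so the proton acceptor is deprotonated, and the temperature near 30 °C, above the DMPC transition.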